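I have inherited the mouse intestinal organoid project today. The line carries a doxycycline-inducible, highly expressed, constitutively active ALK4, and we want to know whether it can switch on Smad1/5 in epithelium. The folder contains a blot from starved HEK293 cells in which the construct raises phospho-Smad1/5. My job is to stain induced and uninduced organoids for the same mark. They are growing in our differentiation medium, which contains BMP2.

With BMP2 present, my organoids have signal to lose, which those starved cells hardly had. I need one prediction for what ALK4 phosphorylates itself and another for how much BMP response remains. If ALK4 adds little while hoarding shared type II receptors, induction could push their sum below the uninduced level.

That is only a hypothesis here, so I will compare uninduced, ALK4-only, ACVR2A-only and ALK4-plus-ACVR2A organoids. A drop reversed by extra ACVR2A would fit sequestration, though I could not exclude ACVR2A simply making ALK4 more active.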